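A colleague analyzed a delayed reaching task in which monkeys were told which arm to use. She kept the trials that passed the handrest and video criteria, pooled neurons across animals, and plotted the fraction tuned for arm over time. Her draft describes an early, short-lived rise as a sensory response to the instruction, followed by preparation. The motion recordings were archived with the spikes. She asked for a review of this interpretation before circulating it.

Most people would first tighten the video criterion and see whether the rise survives. That is weak reassurance, because a smaller limit still admits smaller movements that differ by instruction. Their motor commands or feedback could produce just such a rise.

The review instead asked her to predict the instructed arm from the archived motion on the very trials she had kept. She should take reference values before the cue, apply cross-validated linear discriminant analysis over cue and delay, and judge accuracy against shuffled labels. Above all, she should do this animal by animal and redraw the tuning curve the same way, since one monkey can supply an entire pooled peak. Traces of each hand will show whether motion and tuning coincide in time.

If the rise occurs only where motion is predictive, the draft should call it possibly movement-related, while acknowledging that the link is correlational. If it also occurs where motion is uninformative, her reading gains support and should rest on those animals. Contractions invisible to the camera would remain untested without electromyography.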